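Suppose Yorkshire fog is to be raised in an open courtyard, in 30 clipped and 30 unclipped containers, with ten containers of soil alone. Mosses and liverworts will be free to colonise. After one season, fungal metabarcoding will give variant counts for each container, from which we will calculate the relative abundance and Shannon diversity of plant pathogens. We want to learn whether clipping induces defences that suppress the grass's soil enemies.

Fit the pathogen models with and without the dominant responding taxon, and look up its hosts, before proposing any defence mechanism.

The reason lies in how the numbers are built. Reads are assigned to genera, and a genus enters the guild if it typically attacks some plant. Nothing in that process involves Yorkshire fog. The guild share is the sum of its members' shares, so its mean change is the sum of their mean changes, and one abundant member can supply most of it.

Diversity can depend on the same member. If one variant holds a fraction p of guild reads, then:

H = −p ln p − (1 − p) ln(1 − p) + (1 − p) × H of the remaining variants.

When a very dominant variant declines, H can rise although the others are unchanged. Falling share and rising diversity may thus be a single response. This pairing is known for sweet vernal grass in one soil, so check your own containers:

1. List the most abundant guild variants and find the responders. Negative binomial models with false discovery rate correction will serve for testing genera.
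2. Drop the dominant responder from the guild, recalculate share and diversity, and refit. Report both sets of effect sizes, intervals and P values. A similar estimate that loses significance has not vanished.
3. Check the leading identifications and their published hosts. Separate plausible pathogens of the grass, generalists included, from specialists on other plants. Never dismiss a taxon merely for dominating.
4. Record what else grows in all containers. Absence from soil-only containers cannot identify a host, since shade, moisture and companion plants may differ too. For a doubtful host, first try examining grass, mosses and liverworts separately for infection. DNA alone does not show disease.

If the effect persists among plausible pathogens of the grass, defences are worth testing. If it fades, report mostly one taxon's response. That still matters for a known pathogen of Yorkshire fog. Otherwise, look for infection before claiming or denying suppression.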